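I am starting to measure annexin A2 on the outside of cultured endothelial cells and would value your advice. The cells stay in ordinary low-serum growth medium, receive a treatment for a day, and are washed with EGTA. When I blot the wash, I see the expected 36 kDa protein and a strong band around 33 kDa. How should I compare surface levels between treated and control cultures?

A quick reading of the 36 kDa band would underestimate the surface pool and could mistake altered cleavage for altered display. Blaming plasmin alone would also mislead you. The lower band may be mostly due to chymotrypsin-like activity, likely supplied by serum, with plasmin's product sitting almost on top of it. Whichever enzyme you leave uninhibited goes on clipping.

My plan is therefore to give both groups 0.66 µM α2-antiplasmin together with 30 µM freshly added chymostatin for the whole incubation. To follow only new protein, strip beforehand with 10 mM EGTA in calcium- and magnesium-free Hank's solution (20 minutes, 4°C).

Keep some wells without inhibitors and some with just one. Blot the eluates with a C-terminal antibody next to lysate from stripped cells. A fragment that merely moves or tightens suggests continuing cleavage, so compare treatments only when fragments have nearly vanished. Blot the medium as well, since plasmin blockade can increase shedding of membrane-bound annexin A2.

Those controls matter because the supporting evidence is qualitative and limited to one line.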